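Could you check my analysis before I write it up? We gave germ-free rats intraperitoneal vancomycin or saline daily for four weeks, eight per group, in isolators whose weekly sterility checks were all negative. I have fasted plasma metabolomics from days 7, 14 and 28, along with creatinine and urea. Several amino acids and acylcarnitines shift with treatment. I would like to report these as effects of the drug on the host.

That reading is sound. Injection becomes a doubtful measure of host effects when animals carry gut bacteria, because repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid much as oral dosing does. Your rats stayed germ-free, so they had no bacteria to disturb.

Go ahead with the usual comparison against saline. Model log abundance with treatment and day as fixed effects and rat as a random effect, and correct for multiple testing. Report the differences as host responses, using creatinine and urea to help judge whether kidney injury contributes.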